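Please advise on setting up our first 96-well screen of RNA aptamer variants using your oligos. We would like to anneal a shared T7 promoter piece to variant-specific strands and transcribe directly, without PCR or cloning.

That approach works well, because T7 needs only the promoter to be double stranded.

- Order each variant as the reverse complement of the promoter plus aptamer, in a concentration-normalized plate. Start every transcript with the same two Gs, checking that they don't disturb folding. Desalted oligos usually suffice up to about 80 to 100 bases.
- Anneal 5 µM variant with 6 µM shared strand in 10 mM Tris and 50 mM NaCl, heating to 90 °C and cooling over 30 minutes.
- Transcribe 20 µL reactions with 250 to 500 nM template, 2 mM each NTP, 14 mM MgCl2 and about 3 U/µL T7 in transcription buffer with DTT. Seal and incubate for 2 to 3 hours at 37 °C.
- Treat with DNase I, bead purify, and refold in assay buffer, adding magnesium after heating.
- Reserve wells for the parent in triplicate, a nonbinding mutant and no template.

Yield varies with sequence, so quantify the RNA and assay equal amounts, or poor transcription will look like poor binding. Pilot the parent and a few variants on a denaturing gel before ordering the plate.

If structured or G-rich templates transcribe poorly, fill in the shared strand with a DNA polymerase. For longer aptamers, use high-fidelity long oligos. Confirm hits with purified templates and full binding curves.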